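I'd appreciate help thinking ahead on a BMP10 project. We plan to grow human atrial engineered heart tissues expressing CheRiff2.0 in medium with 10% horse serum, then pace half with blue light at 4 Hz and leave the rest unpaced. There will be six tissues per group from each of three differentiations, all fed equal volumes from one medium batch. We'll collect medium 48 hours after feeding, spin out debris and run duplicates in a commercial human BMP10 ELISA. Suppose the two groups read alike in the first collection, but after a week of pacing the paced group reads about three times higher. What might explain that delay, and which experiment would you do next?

Each collection reflects net accumulation over 48 hours. Rapid discharge of a substantial store should have shown up in the first sample, so a later rise suggests that the tissues gradually change how much BMP10 they make or release.

Horse serum might contribute cross-reacting BMP10, but one medium batch gives both groups the same background. That could mask a small early difference, which a medium-only blank would reveal, but it cannot create a later threefold gap.

Cumulative injury from pacing or blue light deserves a check too. However, BMP10 is a secreted protein, so leakage would need a large intracellular pool and considerable damage to triple two days' output. That is less likely if the tissues still beat well.

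The likeliest explanation is that sustained fast pacing raises BMP10 expression over several days as the atrial cells remodel. I would next run a time course at roughly days 0, 2, 4 and 7, pairing fixed-interval medium collections with BMP10 mRNA and protein in sister tissues. Confirm 4 Hz capture, measure LDH or troponin release, and include illuminated tissues lacking CheRiff. Messenger RNA rising before or alongside release would support induction. Unchanged mRNA would point towards translation, processing or secretion, while a matching rise in injury markers would suggest leakage.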